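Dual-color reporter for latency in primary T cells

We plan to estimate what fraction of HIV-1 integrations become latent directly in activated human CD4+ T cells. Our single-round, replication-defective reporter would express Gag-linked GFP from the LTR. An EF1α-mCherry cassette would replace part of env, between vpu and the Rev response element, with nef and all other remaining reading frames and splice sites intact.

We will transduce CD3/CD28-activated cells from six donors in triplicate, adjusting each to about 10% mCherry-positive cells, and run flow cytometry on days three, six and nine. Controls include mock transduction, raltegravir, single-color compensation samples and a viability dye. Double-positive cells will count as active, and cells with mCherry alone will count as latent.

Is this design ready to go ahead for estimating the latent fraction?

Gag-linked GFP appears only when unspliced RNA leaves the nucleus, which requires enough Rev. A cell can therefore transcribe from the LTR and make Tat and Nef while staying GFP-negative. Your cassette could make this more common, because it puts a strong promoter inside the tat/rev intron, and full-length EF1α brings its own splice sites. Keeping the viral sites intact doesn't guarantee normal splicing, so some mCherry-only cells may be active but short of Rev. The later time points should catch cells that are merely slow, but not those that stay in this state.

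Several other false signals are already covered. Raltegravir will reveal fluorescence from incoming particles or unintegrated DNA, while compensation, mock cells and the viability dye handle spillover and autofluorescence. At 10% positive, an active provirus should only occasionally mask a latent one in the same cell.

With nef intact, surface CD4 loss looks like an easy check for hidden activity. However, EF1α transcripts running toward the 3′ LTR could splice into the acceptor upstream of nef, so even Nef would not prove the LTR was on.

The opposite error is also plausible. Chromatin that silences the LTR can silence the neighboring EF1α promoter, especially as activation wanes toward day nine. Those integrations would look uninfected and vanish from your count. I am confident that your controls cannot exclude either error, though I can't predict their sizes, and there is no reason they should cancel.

The unseen integrations mean your estimate must be stated as a fraction of detectable infections. The cassette needs a direct test, so what reference would reveal its effect? Tat shares the affected intron with Rev, and losing Tat would quiet the LTR itself. A cell silenced by the construct would then contain little viral RNA, just like a naturally latent one. Comparing sorted populations from this reporter could not distinguish them. The reference has to be the same backbone without the insertion.

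I would hold the donor series, transfect reporter and parent in parallel, and compare spliced tat and rev RNA relative to gag. Labs have had mixed results with cassettes in this position, so yours may prove sound, and similar levels would let you proceed. A clear shortfall would mean that your latent gate risks counting a defect of the vector. In that case, put the cassette in the nef position, beyond the second coding exons of tat and rev, leave env disabled, and check that version against the parent before estimating latency.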